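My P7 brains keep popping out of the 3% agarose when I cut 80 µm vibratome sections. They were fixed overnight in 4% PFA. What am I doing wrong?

Most likely there is a film of buffer between the brain and the agarose. Agarose doesn't infiltrate or really bond to tissue, so a wet brain sits in a slippery pocket and the blade pushes it out. Your fixation and 3% agarose are both reasonable for P7. I'd work through these in order.

1. Dry the surface. Rinse out the PFA, then wick away liquid with a Kimwipe until the brain loses its shine, including the underside. Swirl it in molten agarose for about 30 seconds, then transfer it to fresh agarose in the mold.
2. Check the embedding temperature. A cold brain makes agarose gel before it can follow the contours. Bring the brain to room temperature, use low-melting agarose at about 40 °C, and let the block set for 20 to 30 minutes at 4 °C.
3. Remove the meninges. They catch on the blade and drag the brain with them, so peel off what you can under a dissecting scope, especially ventrally and along the midline.
4. Support the brain directly. For coronal sections, cut a flat caudal face and embed it against the bottom of the mold, so that you superglue both tissue and agarose to the plate. Keep the block short, with 2 to 3 mm margins.
5. Reduce the cutting force. Use a fresh blade and cold PBS, starting around 0.2 to 0.3 mm/s with 1 mm amplitude.

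Watch one cut to tell these apart. A brain that slides out of a smooth cavity points to the embedding, a strand trailing from the blade is meninges, and a rocking block needs trimming or regluing.

You can re-embed the brains that have popped out. If only the finished sections lose their agarose rim, just collect them with a brush, as they will stain fine. If the tissue still won't cut, sink it in 30% sucrose and section it on a freezing microtome.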